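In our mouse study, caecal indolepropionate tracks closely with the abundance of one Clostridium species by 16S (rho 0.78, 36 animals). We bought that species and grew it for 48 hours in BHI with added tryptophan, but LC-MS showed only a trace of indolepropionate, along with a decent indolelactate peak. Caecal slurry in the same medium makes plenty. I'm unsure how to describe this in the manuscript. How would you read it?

Your culture result applies to one strain, so the species remains a candidate. I'd consider these explanations in order:

1. The mouse strain differs from yours, which 16S cannot resolve. Even a type strain can have lost a pathway. Check your strain's genome for fldABC and acdA first, looking for premature stops, frameshifts and truncations, since broken genes still give BLAST hits. Then test caecal isolates.
2. It supplies indolelactate that other bacteria convert. Feed slurry indolelactate, ideally labelled.
3. Conversion stalled in pure culture. Try 96 hours without glucose, strictly anaerobically, alongside C. sporogenes ATCC 15579, a known producer.

You could write: "Caecal indolepropionate correlated with a 16S taxon assigned to [species] (rho = 0.78, n = 36). Strain [ID] produced indolelactate but only trace indolepropionate under conditions supporting production by caecal slurry. This may reflect strain differences or cross-feeding, and the source in vivo remains unidentified."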